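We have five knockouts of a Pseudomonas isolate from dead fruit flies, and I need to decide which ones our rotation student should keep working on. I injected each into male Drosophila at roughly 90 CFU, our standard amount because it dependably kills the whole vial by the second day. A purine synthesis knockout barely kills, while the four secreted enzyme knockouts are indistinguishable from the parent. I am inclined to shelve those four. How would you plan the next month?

Before shelving anything, dilute the parent until some flies survive it. Try about 90, 30, 10 and 3 CFU, and identify the dose that kills roughly 90–95%. Ninety cells sounds like very few, but whether a dose is low depends on what it does to the flies. When the whole vial dies, a knockout with a moderate handicap may still swamp the defenses on the usual schedule. Even a threefold reduction can expose it. Your purine knockout offers no reassurance, because a crippled strain can stand out in an assay that misses milder ones.

Next, inject the parent and all five knockouts together at the dose you found and at triple that dose. Use over 50 flies per strain and dose each time. Keep counting for about four days, since a two-day cutoff would miss late deaths.

Expect some noise from Poisson sampling. With a mean of m cells, relative variation is 1/√m, or 32% at 10 CFU, and you can live with that. The share of flies given no cells is exp(−m), which is under 0.01% at 10 CFU but 5% at 3 CFU. If survivors appear only at the bottom dilution, they may simply be uninfected. Plate each suspension as well, because a small shortfall in one strain can imitate a defect.

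Analyze the doses separately, using a log-rank test of each knockout against that day's parent, and record both how fast and how many flies die. Spend the remaining weeks repeating with fresh, independent cultures.

Give the student any knockout that is reproducibly weaker, ideally for complementation. Weakness at both doses points to a bigger role, and weakness at just the lower one points to a lesser role. Neither establishes anything about oral infection. The suggested mortality range has not been widely tested, so confirm that your chosen dose leaves a few survivors in each repeat.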